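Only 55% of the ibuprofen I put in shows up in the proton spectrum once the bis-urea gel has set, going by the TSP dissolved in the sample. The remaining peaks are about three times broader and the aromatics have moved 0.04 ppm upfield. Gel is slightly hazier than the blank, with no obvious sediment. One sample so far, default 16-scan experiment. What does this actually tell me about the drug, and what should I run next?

Probably some ibuprofen is immobilised on or in the fibres, with the visible remainder exchanging on and off them. Don't quote 45% bound yet, though. Default delays distort integrals, TSP can itself bind, and the haze could be drug crystals. The small shift could also reflect pH.

First compare the TSP linewidth: if it has broadened similarly, suspect shimming or gel inhomogeneity. Then run three fresh gels and a gelator-free control at matched pH, with a reference in a coaxial insert and a delay of five times T1 (start with 30 seconds). Loss in the control suggests precipitation, especially below pH 6.

If only the gels lose signal, run STD to test for exchange with the fibres, and look for crystals by polarised microscopy against the blank gel. Both surface-bound and incorporated drug can give STD, so if that distinction matters, try carbon-13 CP/MAS on the wet gel. Broad ibuprofen peaks support incorporation, while sharp ones matching the pure drug suggest crystals.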